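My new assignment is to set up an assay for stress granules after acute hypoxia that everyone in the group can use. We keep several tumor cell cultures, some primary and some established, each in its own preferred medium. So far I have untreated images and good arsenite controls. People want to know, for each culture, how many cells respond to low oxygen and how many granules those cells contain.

I need a negative result to mean something, so I'll begin with the formulation sheets. Sodium pyruvate is in Neurobasal, DMEM/F12 and many versions of DMEM, and it can inhibit granule assembly under hypoxia. If every culture stays in its own medium, I might mistake a difference between bottles for a difference between cells. The arsenite images can't rule that out.

My default will be a rinse and a change to pyruvate-free, high-glucose DMEM with glutamine, one hour ahead. Only serum-grown cultures will get 10% serum. I'll then draw off half the liquid and flush for ten minutes to get under 1% oxygen. Primary cells will start with one hour and established lines with two, with another flush midway. Fixation has to be immediate, because reoxygenation quickly undoes the response. For triplicate samples, I'll score TIAR/G3BP2 foci in at least 100 cells, recording the percentage positive and granules per positive cell.

This rests on limited glioblastoma work, so every culture needs its own check. I'll run its usual medium, the pyruvate-free medium and a 1 mM add-back at both oxygen levels.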